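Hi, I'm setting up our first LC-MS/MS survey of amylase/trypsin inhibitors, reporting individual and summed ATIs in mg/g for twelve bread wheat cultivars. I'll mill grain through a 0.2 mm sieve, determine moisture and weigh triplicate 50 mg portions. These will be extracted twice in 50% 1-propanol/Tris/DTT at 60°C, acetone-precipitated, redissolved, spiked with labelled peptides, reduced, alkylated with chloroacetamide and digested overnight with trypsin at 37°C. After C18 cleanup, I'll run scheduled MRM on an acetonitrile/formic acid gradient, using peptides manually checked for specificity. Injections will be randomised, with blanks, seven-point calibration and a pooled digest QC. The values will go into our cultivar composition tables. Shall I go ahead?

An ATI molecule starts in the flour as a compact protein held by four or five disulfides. It belongs to the salt-soluble fraction, whereas hot propanol with DTT is designed for gluten. Will it reach the digest by that route? Some will, but some may stay in the flour residue, and more may be lost during acetone precipitation. ATIs are only a few percent of flour protein, so even an excellent bulk yield could hide a shortfall.

Would our controls notice? The labelled peptides arrive after both steps, and calibration and the pooled QC cover only the later analysis. We could get tight triplicates that all read low. Since ATIs differ in solubility, their proportions and the cultivar rankings could shift too.

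I would instead extract each 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate at room temperature, dry the pooled supernatants, then redissolve, spike and digest as planned. Laboratories' results on extraction are mixed, so we should first run two contrasting cultivars through both workflows in triplicate and compare each ATI before committing the survey.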